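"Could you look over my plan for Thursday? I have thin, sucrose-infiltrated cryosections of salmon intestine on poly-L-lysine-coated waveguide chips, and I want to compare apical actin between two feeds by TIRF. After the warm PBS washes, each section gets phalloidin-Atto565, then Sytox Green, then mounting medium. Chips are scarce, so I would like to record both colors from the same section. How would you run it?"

Go ahead with both on one section. Spurious actin spots arise on these chips when phalloidin is paired with a CellMask membrane dye. Your only other label is nuclear, and that combination works cleanly, so you need no extra chips.

Use phalloidin at about 1:100 in PBS for 15 minutes at room temperature, followed by two 5-minute washes. Apply Sytox Green at 1:500 for 10 minutes, wash twice and mount. Keep imaging settings the same for both feeds, and compare background-subtracted apical intensity fish by fish.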